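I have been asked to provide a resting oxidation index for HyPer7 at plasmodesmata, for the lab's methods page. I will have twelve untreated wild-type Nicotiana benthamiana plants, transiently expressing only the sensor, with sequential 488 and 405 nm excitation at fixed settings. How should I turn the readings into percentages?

Patchy expression is the obvious worry, but taking the ratio of the two channels cancels sensor abundance.

I will need reference readings, and those mislead when the material responds differently from the way the calculation assumes. Correcting urine for dilution, for instance, invents rises in signals that never diluted. The counterpart for HyPer7 is that the reductant dithiothreitol (DTT) can oxidise it, lifting the zero and understating oxidation. But that happens in leaves with altered redox balance, such as those depleted of salicylic acid or given extra peroxidase. Mine are untreated wild type with only the sensor, and at their plasmodesmata DTT gives a sound floor.

I will calibrate in the ordinary way, using 10 mM DTT for Rmin and 10 mM peroxide for Rmax, each read at about three minutes. Then I will calculate 100 × (R − Rmin)/(Rmax − Rmin) for each plant and report the mean and spread as an operational index.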